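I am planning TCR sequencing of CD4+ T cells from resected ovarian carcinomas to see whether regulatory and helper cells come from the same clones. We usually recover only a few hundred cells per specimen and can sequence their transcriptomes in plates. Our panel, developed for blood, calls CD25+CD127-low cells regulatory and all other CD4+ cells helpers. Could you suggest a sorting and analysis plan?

Keep CD25+CD127+ cells out of your helper category until you have checked their identity. In breast tumors they can resemble activated Tregs and share many Treg clones, so counting them as helpers can exaggerate overlap. That evidence is limited and needs verifying in ovarian cancer.

Index-sort all CD4+ T cells, then assign them to CD25-negative, CD25+CD127-low and CD25+CD127+ groups. Compare their transcriptomes within each tumor. FOXP3, CTLA4, CCR8 and LAYN with reduced but detectable IL7R would support Treg-like identity for the double-positive cells. High CD40LG, TCF7 and ANXA1 without that program would support your helper label. Confirm FOXP3 in the CD127-low group too.

For each patient, report all three pairwise Morisita–Horn similarities, the clones present in every group, and the fraction of Tregs in clones shared with each other group. Check whether sorting errors could explain rare matches, and show your original two-way split only as a sensitivity analysis. Shared clones will not tell you which population gave rise to which.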